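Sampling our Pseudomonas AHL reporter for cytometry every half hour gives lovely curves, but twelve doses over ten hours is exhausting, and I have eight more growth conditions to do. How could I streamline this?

I'd move the time courses to a shaking, heated plate reader and keep cytometry for two or three timepoints. Your existing curves can tell you how much to cut.

1. Reanalyse your data using only six or seven doses and three times. If the EC50 and responding fraction hold up, use that design, keeping zero, saturation and several doses across the transition.

2. Read OD and fluorescence every 10 to 15 minutes. Eight doses across four conditions in duplicate leaves room for blanks and reporterless controls, which matter because pyoverdine varies with medium. That's two runs per biological repeat, provided the conditions share a temperature.

3. Take cytometry samples from a matching plate with a multichannel pipette, during the rise and near the plateau. Choose times from each condition's growth curve, since slower growth can shift the response.

4. Fix samples in 2% formaldehyde for 15 to 20 minutes, wash into PBS, refrigerate in the dark and run them together the next day, ideally on a plate loader. Compare fixed and live cells once, as fixation can dim GFP.

Run your original condition in the plate first, since aeration differs from flasks. If you need full single-cell kinetics, sample hourly at just zero, half-maximal and saturating doses. Either way, preparing one master dilution series and freezing single-use aliquots in DMSO saves a lot of pipetting.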